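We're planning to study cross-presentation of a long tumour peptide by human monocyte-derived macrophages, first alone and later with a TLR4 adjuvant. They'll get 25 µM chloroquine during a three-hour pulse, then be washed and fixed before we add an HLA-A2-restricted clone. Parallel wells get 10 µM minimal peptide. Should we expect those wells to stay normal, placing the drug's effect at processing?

Most people would ask whether the inhibition wears off during coculture, but fixed cells can't resume processing. My concern is that you're comparing treatments at an extreme, where impaired and healthy systems both score full marks. Membrane biologists meet this with lipid rafts: loosely and firmly attached proteins both resist cold detergent, and it takes an intermediate temperature to separate them.

Your concentrated peptide is that cold extraction. I'd expect normal responses even with fewer presenting molecules, so you could assign to processing an effect that belongs at the surface.

In monocyte-derived dendritic cells, this chloroquine regimen can reduce HLA-A2 behind a normal peptide control, probably through T cell saturation. Macrophages may or may not follow suit. Stain HLA-A2 after identical treatment, calculate each donor's drug-to-vehicle ratio, and retest at a minimal-peptide dose matching the long peptide's response. If HLA-A2 falls, leave the mechanism open. Also test epoxomicin and MG132 with and without simultaneous adjuvant, assigning each route afresh, since TLR4 stimulation can make presentation proteasome-dependent in dendritic cells.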